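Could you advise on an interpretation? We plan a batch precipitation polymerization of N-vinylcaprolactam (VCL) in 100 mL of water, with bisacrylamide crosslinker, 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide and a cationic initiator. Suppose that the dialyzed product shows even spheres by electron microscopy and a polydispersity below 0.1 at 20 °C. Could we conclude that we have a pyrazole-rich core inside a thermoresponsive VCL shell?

You would be using shape as evidence that two ingredients had combined, when one of them can make particles by itself. Whenever the faster ingredient can do that, a regular product shows only that particles formed and grew evenly. The slower one may have contributed nothing.

Your methacrylamide outruns VCL, and neither of your measurements distinguishes its own spheres from coated ones. You could therefore report a shell that doesn't exist, along with a collapse near 32 °C that will never come.

With your monomer and loading, I would expect little or no response. Short-spacer pyrazole methacrylamides can shut VCL out of a batch synthesis, leaving almost pure comonomer particles that are still uniform. The likely reason, though unproven, is that pyrazoles close to the backbone make the chains too hydrophobic for VCL to take part.

Before claiming a shell, record proton NMR of a weighed, dried portion of the dialyzed product in deuterated chloroform, with benzyl benzoate as internal standard. Quantify a pyrazole signal above 6 ppm that avoids the standard's peaks, and estimate VCL from the remaining mass. Then size the particles at both 20 and 50 °C. Constant size together with absent poly(VCL) signals indicates exclusion. To get the material you want, choose a long-spacer pyrazole methacrylate, which follows its feed at 5–15 mol%. If you must keep this monomer, add it about three minutes after initiation, and expect some enrichment to remain.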